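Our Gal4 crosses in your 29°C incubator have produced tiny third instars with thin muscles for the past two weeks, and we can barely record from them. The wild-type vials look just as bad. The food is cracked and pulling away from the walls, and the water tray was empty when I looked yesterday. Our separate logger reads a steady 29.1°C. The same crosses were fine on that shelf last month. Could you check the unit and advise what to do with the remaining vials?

I can't inspect the unit myself, but the empty tray and cracked food point strongly to low humidity. Dry food leaves larvae underfed, which explains the stunted wild types, and your logger makes a temperature fault unlikely.

Refill the tray with distilled water today and put a hygrometer on that shelf, aiming for 60 to 70% relative humidity. If it stays low overnight, ask whoever maintains the incubator to check the door seal, the tray and any humidifier. Meanwhile, a loosely covered box with damp paper towels will protect your vials.

For the remaining vials, I'd do the following:

- Transfer healthy parents to fresh food now, and set up replacement crosses. You should have wandering third instars in about four to five days.
- Add a few drops of water and some yeast paste to vials you need to keep going, and discard badly dried ones once the genotype is safe.
- Don't record from the stunted larvae, and flag the past two weeks' data, since poor nutrition changes muscle size and input resistance.

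Put one wild-type vial from the same food batch in another humidified incubator. If larvae are small there too, replace the food batch. Topping up the tray twice a week, including Fridays, should stop it running dry again.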